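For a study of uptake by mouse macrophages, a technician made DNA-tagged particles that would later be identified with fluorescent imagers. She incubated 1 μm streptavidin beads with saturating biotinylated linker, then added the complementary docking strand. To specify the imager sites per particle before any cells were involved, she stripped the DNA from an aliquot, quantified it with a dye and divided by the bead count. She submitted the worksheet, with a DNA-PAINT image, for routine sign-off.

The worksheet measures recovered DNA, including any that imagers could never reach, so it cannot supply this specification. On beads assembled this way, usable sites can run to mere hundreds, about three orders of magnitude under the advertised capacity. Support is limited to a single product, and other coatings need not behave alike.

She should instead watch binding on intact particles, using inclined illumination and an astigmatic lens to cover their full height. Assuming an on-rate of 10⁶ M⁻¹ s⁻¹, half an hour at 500 pM provides 0.9 visits per site. She should separate each particle's localizations with DBSCAN and collapse uninterrupted runs at one position into events. She can then simulate particles with known site numbers under the same kinetics and use the resulting curve to translate each event tally into sites. This accounts for both repeat visits and sites never visited.

Sign-off should require a stable answer at a second concentration and far fewer events with noncomplementary strands. The specification should give the distribution of origami-equivalent accessible sites and the on-rate assumed.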